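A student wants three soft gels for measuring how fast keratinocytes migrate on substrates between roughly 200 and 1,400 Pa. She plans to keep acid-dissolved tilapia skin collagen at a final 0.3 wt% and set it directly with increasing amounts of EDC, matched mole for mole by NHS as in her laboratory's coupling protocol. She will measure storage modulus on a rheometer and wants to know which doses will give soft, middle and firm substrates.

**1. What should she change before choosing any doses?**

She should lower the NHS:EDC molar ratio to 0.1. When acidic tilapia collagen is gelled directly, ratios of 0.5 and 1 compress the available stiffness range and make the response to dose nonlinear, so three well-separated substrates are harder to obtain. Even if the extra NHS does this by altering how crosslinks form, she should not remove it altogether, since gels made with EDC alone are two to three times softer.

**2. Which gels should she make, and how?**

She should use final EDC concentrations of 22, 50 and 100 mM, with 2.2, 5 and 10 mM NHS respectively. She can expect storage moduli of roughly 150, 800 and 1,500 Pa. There is little to gain outside these doses, as 10 mM EDC leaves a thin, unstable gel, and at 150 to 200 mM the modulus holds at around 1,650 Pa.

To cast them, she mixes the ice-cold acidic collagen with an ice-cold solution of EDC, NHS and NaCl in water, adding no neutralizing buffer. The gels set overnight at 25 °C and then receive six PBS washes of 40 minutes each.

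**3. How does she decide whether the series is ready for cells?**

Her collagen lot, salt level and pH could shift both the moduli and the best ratio, so she first casts three gels at each dose. After 24 hours she measures them by rheometry at 37 °C and confirms that storage modulus stays above loss modulus. If the values depart from those expected, she reads new doses off her own curve, revisiting the ratio and collagen concentration if it does not cover 200 to 1,400 Pa. If the gels are stable and close to expectation, she runs the migration assay with 22, 50 and 100 mM EDC at a ratio of 0.1.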